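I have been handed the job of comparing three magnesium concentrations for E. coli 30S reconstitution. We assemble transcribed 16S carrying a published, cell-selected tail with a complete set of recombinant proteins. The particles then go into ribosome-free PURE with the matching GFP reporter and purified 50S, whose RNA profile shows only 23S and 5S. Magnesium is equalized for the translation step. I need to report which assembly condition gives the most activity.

Could anything besides my particles translate this reporter? That becomes a problem when native 30S subunits share the tube, for instance to synthesize a ribosomal protein. They can read a supposedly orthogonal Shine–Dalgarno site, although labs differ, seeing anything from nothing to about a tenth of normal expression. In that setting I would test the reporter against native ribosomes first and, if it leaked, consider complementing both the standard strong site and the 16S tail.

Here, though, the PURE has no ribosomes, the 50S contains no detectable 16S, and every protein arrives purified. The only small subunits are the ones I assemble. Redesigning the pair would gain nothing and could cost brightness, so I will keep the cell-selected one.

I will assemble replicates at each magnesium concentration, add equal rRNA inputs to the translation mix, and read GFP for four hours at 37 °C. My routine blank without 16S will confirm the baseline in our hands. After subtracting it, I will compare the slopes over the linear interval and report the best condition with its replicate spread.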